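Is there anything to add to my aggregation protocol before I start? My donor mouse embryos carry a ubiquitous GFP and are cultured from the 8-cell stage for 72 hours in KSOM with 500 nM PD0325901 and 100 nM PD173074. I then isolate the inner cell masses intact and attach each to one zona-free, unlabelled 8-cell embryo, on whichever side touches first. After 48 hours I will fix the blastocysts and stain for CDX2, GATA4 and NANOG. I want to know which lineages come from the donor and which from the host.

A quick verdict based on donor age would wrongly send you off to get an endoderm reporter and orient every pair. That precaution applies when a late inner cell mass has a polarised primitive endoderm layer. The layer must then face the host, or it stays on the surface in place of trophectoderm.

Your donors, however, have been in MEK and FGF receptor inhibitors since the 8-cell stage. This prevents primitive endoderm from forming and leaves only epiblast, so any side can touch the host. Your ubiquitous GFP is just what you need to trace cell origin.

Go ahead as written. Join the pairs in M2 with 300 µg/ml phytohaemagglutinin, rinse in M2, and culture them separately in inhibitor-free KSOM under oil for 48 hours. Then score GFP against each marker. Expect normal blastocysts with donor cells in the NANOG-positive epiblast, while the host supplies the CDX2-positive trophectoderm and GATA4-positive endoderm.

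Keep your conclusions to the blastocyst stage. Development to term has not been tested for these aggregates, and you would need transfers to establish it.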